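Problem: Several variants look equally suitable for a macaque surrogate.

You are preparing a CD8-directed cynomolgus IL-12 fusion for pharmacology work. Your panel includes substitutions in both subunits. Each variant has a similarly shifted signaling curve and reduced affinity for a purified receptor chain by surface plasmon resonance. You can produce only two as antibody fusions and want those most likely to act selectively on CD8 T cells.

Calling these variants equivalent would credit all of them with a targeting benefit that some may lack. The antibody supplies attachment to the cell. A variant that still attaches through its unaffected receptor interface gains little from another anchor, and may also be diverted to unwanted cells. Break the tie by finding out which variants have lost binding to intact cells.

1. Stain cells expressing both macaque receptor chains with each variant and wild type, detecting a common tag by flow cytometry. Leave off the CD8 antibody, which would dominate the signal. Try 10 pM to 1 µM, adjusting until wild type saturates. Subtract staining on receptor-negative cells and repeat on activated T cells.

2. Keep variants with severely reduced cell binding and some signaling at high doses. Set aside weak agonists that stain normally, however poor their purified-chain affinity. The p40 interface is the best starting point because it appears to handle capture.

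3. Make matched anti-CD8 and irrelevant-antibody fusions. Titrate them on reporters with and without CD8, covering both wild-type and untargeted variant potency. Calculate rescue as EC50(control) / EC50(targeted). A value near one means targeting added nothing. Fold attenuation cannot substitute for this measurement.

4. Verify that rescue vanishes without CD8 and shrinks as you add free blocking antibody.

5. Mix dye-labeled CD8-positive and unlabeled CD8-knockout activated T cells equally. After 30 minutes of treatment, phospho-STAT4 should exceed the control-fusion level only in the labeled cells.

6. Count CD8 and IL-12 receptors using saturating antibodies and calibration beads. Check that the reporter's ratio resembles that of the T cells you intend to reach.

This guidance rests on limited mouse and human IL-12 evidence, and the capture mechanism is inferred. Treat staining as a way to rank macaque candidates, with step 3 as the direct test.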